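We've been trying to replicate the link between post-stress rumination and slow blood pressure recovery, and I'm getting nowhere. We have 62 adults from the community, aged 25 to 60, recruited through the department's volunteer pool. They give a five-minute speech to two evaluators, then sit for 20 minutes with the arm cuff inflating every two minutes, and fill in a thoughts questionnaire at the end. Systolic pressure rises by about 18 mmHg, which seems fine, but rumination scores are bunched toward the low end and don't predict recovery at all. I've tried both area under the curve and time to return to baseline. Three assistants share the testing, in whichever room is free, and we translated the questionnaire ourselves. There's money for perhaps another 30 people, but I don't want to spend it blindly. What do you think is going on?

Most likely there's too little measured rumination to predict anything, since the stressor itself works. One questionnaire at 20 minutes can miss early, brief dwelling, and your translation may compound that. Alternatively, people may really not be ruminating, because the speech feels finished or the room distracts them.

Hold off on the 30. First check item distributions, internal consistency, and scores by assistant and room, and get a back-translation. Reanalyze all cuff readings in a mixed model, adjusting for baseline and reactivity.

Then pilot eight people in one quiet room, with brief thought ratings at 2, 6 and 12 minutes, just after cuff readings, and interview them afterward. High ratings with low questionnaire scores implicate the measure. If both are low, say their evaluation is still to come. Failing that, randomize people to guided rumination or distraction.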